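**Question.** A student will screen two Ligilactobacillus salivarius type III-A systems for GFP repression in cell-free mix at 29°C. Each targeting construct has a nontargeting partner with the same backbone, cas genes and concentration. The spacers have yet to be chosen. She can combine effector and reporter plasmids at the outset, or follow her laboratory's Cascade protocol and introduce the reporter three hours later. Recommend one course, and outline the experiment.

**Model answer.** One might fear that making so many Cas proteins will dim GFP by draining the mix, but the nontargeting partners carry the same burden.

The real issue is the transfer of a protocol between machines that give the same readout by different means. A shared readout doesn't imply shared requirements, so conditions that sharpen the response of one may leave the other with no response at all.

Cascade represses by staying bound to DNA, whereas Csm recognises RNA. A three-hour start deepens Cascade repression, but can make repression by these Csm complexes vanish. Perhaps Csm cannot keep up with new transcripts in an aging extract, but that idea is untested and the cause remains open. Following the laboratory protocol, the student could report two functional systems as inactive.

She should combine the plasmids at the outset, at 1 nM effector and 0.5 nM reporter. Each 12 µL reaction should be split into two 5 µL wells and read straight away for 16 hours. After subtracting a mix-only blank from both endpoints, she should divide targeting by nontargeting fluorescence, and do this in three independent experiments.

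Her spacers should include several complementary to early parts of the transcript, avoiding flanks that pair with the crRNA tag and so prevent Cas10 activation. The preference for early sites rests on little evidence, but a screen confined to late ones could miss an active complex even with all plasmids added together.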